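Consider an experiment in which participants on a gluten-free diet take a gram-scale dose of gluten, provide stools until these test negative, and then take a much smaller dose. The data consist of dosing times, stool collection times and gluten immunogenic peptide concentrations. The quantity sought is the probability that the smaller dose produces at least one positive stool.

Begin with how peptides reach a sample. If excretion declined steadily, a negative would mark its end. In fact it is intermittent, possibly through gut retention or uneven mixing. A large dose can yield positives a week or more later, after several negative days, at levels typical of a small dose. Neither intervening negatives nor concentration can therefore establish the source.

A later positive thus has two possible origins. Let p be the probability that the new dose produces one, and c the probability that the old dose does. Assuming independence, the chance of neither is (1 − p)(1 − c). Observed positivity is then q = p + (1 − p)c, which gives p = (q − c)/(1 − c). Reporting q as the detection rate silently assumes that c is zero. If p were 0.5 and c were 0.2, q would be 0.6. The procedure follows from this.

1. Make c small. Give the smallest dose first, leaving about four days after 50 mg. After gram doses or ordinary eating, require both negative stools and more than a week's wait. A fortnight is prudent but unvalidated.

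2. Reduce missed positives by homogenising every stool and assaying two or more aliquots. Parallel urine tests help reveal fresh exposure, though small doses may escape them.

3. Locate where c matters by timing each positive from every earlier dose. Use 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g.

4. Assign only positives lying in a single window. A dose supported solely by overlapping positives is "indeterminate, possible carryover", since either origin fits.

5. Bracket the rate by counting indeterminate cases as detected and then undetected. If everyone's windows overlap, state that the design cannot isolate the later dose.

6. Estimate c in participants given only the earlier dose, under identical sampling and negative-stool rules, and solve for the group's p.

The last step also checks the windows, which have little evidence behind them and may vary with food, age, coeliac disease and assay.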